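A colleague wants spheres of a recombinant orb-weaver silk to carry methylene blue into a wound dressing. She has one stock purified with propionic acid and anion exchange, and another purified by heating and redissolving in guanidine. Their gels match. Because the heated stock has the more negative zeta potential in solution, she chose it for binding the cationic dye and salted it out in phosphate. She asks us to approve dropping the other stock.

Keep both, because assembly can reverse their charge ranking. Acid-extracted silk that skips guanidine can form spheres about twice as negative, holding roughly 70% more doxorubicin. That evidence is preliminary, so test your own silk and dye. Make both sphere types identically, measure their zeta potentials in 10 mM NaCl, and compare overnight dye uptake per milligram alongside a neutral compound. Choose from those results. Precipitating the acid stock and redissolving it in guanidine thiocyanate should remove size and surface differences, but charge and loading would need measuring again.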